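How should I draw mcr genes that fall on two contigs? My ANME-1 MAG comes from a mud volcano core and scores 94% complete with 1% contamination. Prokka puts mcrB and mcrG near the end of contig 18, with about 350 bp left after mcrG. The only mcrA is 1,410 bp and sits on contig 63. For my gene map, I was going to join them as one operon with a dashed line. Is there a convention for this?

Hold off on the dashed line, because it may join two different loci. Some ANME-1 have both a 1.7 kb operon mcrA and a similar, isolated copy about 300 bp shorter. If assembly stops inside the operon copy, the gene caller can skip what remains, and only the short one gets listed.

Those last 350 bp matter most. Extract them and run a six-frame search, such as blastx, against full-length ANME-1 McrA. Searching Prokka's proteins cannot find a fragment it never called.

Next, open contig 63. Flanking DNA on both sides of mcrA means that no contig boundary shortened it. Look there for XerC/XerD-type integrases, the recurring neighbors of the truncated copy.

Align the short gene and any fragment to one full-length reference. Halves of one gene should complement each other, apart from assembler overlap. Shared positions with different neighbors indicate two loci.

If you find the fragment and the integrases, draw a probable mcrBGA interrupted by assembly, plus a separate truncated mcrA. This pattern is known only from MAGs, so check junction-spanning reads and the assembly graph.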